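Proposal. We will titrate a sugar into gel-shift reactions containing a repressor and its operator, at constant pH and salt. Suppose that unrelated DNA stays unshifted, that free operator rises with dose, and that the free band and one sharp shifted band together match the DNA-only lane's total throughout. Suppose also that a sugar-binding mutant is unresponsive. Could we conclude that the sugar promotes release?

Review. This argument infers binding from what is missing from a band, which exaggerates whenever material has a second place to go. In gel shifts, that place can be a protein-DNA precipitate. A ligand that prevents precipitation raises free probe with little change in affinity, and a binding mutant fails to respond under either explanation.

For that to happen, however, some probe must be insoluble to begin with. In the outcome you describe, two soluble bands contain the entire input at every dose. Nothing is left over to be solubilized, so each gain in free operator comes out of the complex, which the unrelated DNA shows to be specific.

Yes, you could conclude release under these conditions. Plot the free fraction against sugar concentration and replicate as usual.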